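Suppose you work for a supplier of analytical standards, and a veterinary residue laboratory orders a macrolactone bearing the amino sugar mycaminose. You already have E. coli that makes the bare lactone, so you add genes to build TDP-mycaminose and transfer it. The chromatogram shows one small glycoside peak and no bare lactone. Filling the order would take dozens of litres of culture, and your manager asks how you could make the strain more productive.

You might reason that every ring received a sugar, so only ring production needs attention. That assumes the cell makes as many rings as before. In fact, sugar genes can cut that number severely without leaving any unconverted material behind.

So take the earlier strain out of the freezer and grow the two side by side. Measure each compound against its own standard, allowing for recovery. Add the new strain's glycoside and free lactone, in moles per litre, and divide by the old strain's lactone. If you get a twentieth, you have roughly twentyfold room, although you may not recover it all.

With a ratio that low, go after the sugar. Mycaminose comes from TDP-4-keto-6-deoxy-D-glucose, which E. coli also spends on its own surface sugars. Delete rmlC, wecDE and vioAB wherever they occur, and spare rmlA and rmlB, which produce the intermediate. Extra sugar genes and synthase tuning follow later.

A tenfold rise is plausible, but that expectation rests on desosamine. For mycaminose, you must check it with triplicate cultures of mutant and parent.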